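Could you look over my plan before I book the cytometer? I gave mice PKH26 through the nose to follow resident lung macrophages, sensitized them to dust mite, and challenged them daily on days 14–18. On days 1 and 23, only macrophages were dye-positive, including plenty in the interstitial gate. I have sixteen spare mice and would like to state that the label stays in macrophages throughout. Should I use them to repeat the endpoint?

Claiming specificity throughout would overlook dendritic cells, which can turn positive during challenges and look clean afterward. Split your mice between days 15 and 18, since the peak is uncertain. Each day, take four labeled allergen mice, three labeled saline mice and one undyed allergen mouse for thresholds. Separate dendritic cells using CD64 and MerTK, then report their labeled count and fraction. Negative monocytes and granulocytes cannot exclude transfer. If dendritic cells are positive, tighten the macrophage gates and reanalyze. Your early interstitial signal is plausible, so record it as that compartment's baseline.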